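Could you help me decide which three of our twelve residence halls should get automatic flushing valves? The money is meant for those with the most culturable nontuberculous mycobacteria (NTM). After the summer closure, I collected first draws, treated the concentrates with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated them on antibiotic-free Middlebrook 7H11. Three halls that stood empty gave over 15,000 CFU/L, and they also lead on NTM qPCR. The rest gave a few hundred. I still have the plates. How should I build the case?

Find out what those colonies are before you name any halls. CPC only thins out competing bacteria. When stagnant water carries enough of them, the survivors take over antibiotic-free agar. Fewer than a tenth of the colonies from your leading halls could be NTM, against three quarters or more from cleaner taps, which could reorder your list. The qPCR agreement cannot settle this, because stagnation can raise NTM and their competitors together.

1. Resample each hall at first draw and after a full flush, adding heterotrophic plate counts and disinfectant residual. The heterotrophic count is your better warning. Thousands of CFU/mL suggest poor selectivity, while under about 200 is reassuring, though these are not validated cutoffs.
2. Plate suspect water at several volumes, aiming for 1–300 colonies per plate. Try an antibiotic-containing selective medium alongside, and check its recovery.
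3. From both old and new plates, pick at least 10% of colonies at random. Take more where NTM prove rare, since zero among n picks still allows a share of about 3/n.
4. Identify the picks by MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Record NTM, other organisms, unidentified isolates and failed subcultures separately. Check unidentified isolates by acid-fast staining or sequencing.
5. Calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Every sample needs its own fraction, so never carry one between halls or flush stages.
6. Rank the halls again, showing both counts and the number analyzed.

If a hall drops to a low adjusted count while its qPCR stays high, keep it under consideration for a valve. Competitors can hide NTM and CPC kills some, while qPCR also detects dead cells. Present both results and mark that culture as compromised. If the budget meeting comes first, explain that the largest counts may be mostly other bacteria.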